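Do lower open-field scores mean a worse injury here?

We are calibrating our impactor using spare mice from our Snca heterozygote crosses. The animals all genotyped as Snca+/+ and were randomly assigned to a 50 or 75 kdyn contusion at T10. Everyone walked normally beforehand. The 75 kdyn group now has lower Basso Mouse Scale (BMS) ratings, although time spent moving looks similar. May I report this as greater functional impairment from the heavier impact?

Check first whether the groups differ in anything that alters dopamine signalling independently of the impact. Yours do not, because every mouse has two normal Snca copies and force was assigned at random. You can read the scores in the ordinary way.

The answer would change if you were comparing the null littermates with these animals. Contusion can uncover a stepping deficit in nulls even when more axons survive, probably through inadequate dopamine drive. Rescoring after a D1/D5 agonist is useful for that comparison, but having carrier parents gives your mice no need for it.

Inspect the impactor traces for bone hits or slips, and apply your preset exclusion rules. Then plot the blinded BMS ratings against time and compare force groups with an analysis that accounts for repeated measurements. Add lesion histology if you also want to state how much tissue each setting destroys. Similar movement time is no contradiction, since a mouse with weak hindlimbs can still get around on its forelimbs.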